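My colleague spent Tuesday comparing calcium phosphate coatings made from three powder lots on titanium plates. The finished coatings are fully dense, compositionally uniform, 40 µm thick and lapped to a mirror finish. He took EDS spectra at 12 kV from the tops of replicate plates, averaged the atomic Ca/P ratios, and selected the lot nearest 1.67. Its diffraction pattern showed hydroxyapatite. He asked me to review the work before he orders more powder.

Accept his ranking and place the order. Top-down EDS becomes unreliable when a coating is rough, or thin enough for the beam to reach a different layer below. In those cases, I would request line scans across a polished section. His coatings are flat and uniform over 40 µm, while the beam probes only about 1–1.5 µm, so neither concern applies. Sectioning would measure the same material in the same geometry. His averages, reported with their spread and the diffraction pattern, are a sound basis for choosing the lot.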